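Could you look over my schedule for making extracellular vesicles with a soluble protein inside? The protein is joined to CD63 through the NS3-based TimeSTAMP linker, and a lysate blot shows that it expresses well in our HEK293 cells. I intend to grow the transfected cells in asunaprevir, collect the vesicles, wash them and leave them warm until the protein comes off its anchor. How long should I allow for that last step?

Drop that step and leave asunaprevir out from transfection onward. Vesicles made with the drug stay almost wholly uncleaved, even after washing and days of warmth. You still get loading without it, apparently because cutting is slow enough for some fusion to be sorted first.

Harvest at about 48 hours, purify, and use or freeze. Blot equal particle numbers beside a reference made in 3 µM drug, and judge by free protein per particle, since evidence across cargoes is thin. If you need more, reclone with a DnaB mini-intein carrying C1A and S155D.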